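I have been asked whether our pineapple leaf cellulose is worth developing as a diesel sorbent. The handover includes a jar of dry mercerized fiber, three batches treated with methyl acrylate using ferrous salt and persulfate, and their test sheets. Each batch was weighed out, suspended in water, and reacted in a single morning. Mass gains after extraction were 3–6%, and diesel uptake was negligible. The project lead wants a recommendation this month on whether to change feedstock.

I cannot judge the feedstock from material that is barely grafted. Even a gain of a quarter may give no diesel uptake, whereas grafting near 90% can give a few grams per gram.

The one-morning schedule is my main suspect. Dried fiber needs time to reswell, probably because its pores have closed, and skipping that time can cost nearly all the grafting.

I will stir 0.5 g in 100 mL of water for 24 hours at room temperature. In that same water, under a condenser in the hood, I will add equimolar iron salt and persulfate at 40 °C. After 10–15 minutes, I will slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Air is acceptable.

After washing, 72 hours of acetone Soxhlet extraction, and drying, I will express the gain as a percentage of starting dry mass. Pineapple fiber may behave differently, so I need replicates, unsoaked controls, and longer soaks until grafting plateaus. My recommendation will rest on diesel uptake at that plateau.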